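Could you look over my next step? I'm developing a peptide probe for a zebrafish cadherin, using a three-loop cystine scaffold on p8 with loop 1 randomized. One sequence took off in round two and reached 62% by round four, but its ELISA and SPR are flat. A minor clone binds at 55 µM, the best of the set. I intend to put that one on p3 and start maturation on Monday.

Mature the 62% clone too. Repeated multivalent selection can detect binding your assays miss, so it could prove your better parent, though that isn't assured.

Titrate its phage and see whether your 55 µM peptide inhibits capture. Then scan every non-cysteine position with single NNK codons, sequencing before and after two pannings. Drop it if recovery and preferences look the same without cadherin.

Postpone p3, where losing avidity could cost you both lineages. Hold loop 1 constant, randomize loops 2 and 3 separately on p8, and switch formats once binding improves.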